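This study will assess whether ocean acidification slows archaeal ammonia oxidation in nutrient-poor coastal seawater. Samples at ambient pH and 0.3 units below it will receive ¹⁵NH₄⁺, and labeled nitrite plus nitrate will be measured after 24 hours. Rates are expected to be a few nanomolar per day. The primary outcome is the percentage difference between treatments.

We will measure initial and final ammonium concentration and ¹⁵N fraction in each treatment, then test whether using mean fractions changes the outcome. Starting fractions alone overlook unequal tracer dilution. In at least one lake they yield a 10–15% acidification decrease absent from nitrite isotope dilution, which warrants checking in seawater. Paired ¹⁵NO₂⁻ bottles will be omitted because our rates would barely dilute that label.

If recalculation eliminates the difference, we will publish corrected rates without inferring inhibition. Any surviving decrease will be retested in newly collected seawater.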